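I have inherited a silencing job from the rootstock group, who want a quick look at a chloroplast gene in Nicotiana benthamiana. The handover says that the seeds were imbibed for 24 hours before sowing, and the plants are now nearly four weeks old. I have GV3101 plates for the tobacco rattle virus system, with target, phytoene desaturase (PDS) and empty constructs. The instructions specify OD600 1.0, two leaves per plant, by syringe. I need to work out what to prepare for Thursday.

My first question is whether the density suits the delivery. If germinated seeds were going to sit in the bacteria for hours, I would distrust 1.0 and titrate around 0.4, because heavy inoculum can sharply reduce silencing in a long soak. But the 24 hours in this handover were just imbibition, weeks before any inoculation. The bacteria are going into leaves by syringe, so the customary 1.0 is appropriate and I will use it.

On Wednesday I will start TRV1 and the three TRV2 cultures with their antibiotics and give them about a day at 28°C. I will also label evenly sized plants and spread the treatments across the shelf.

On Thursday I will spin the cells down and take them up in 10 mM MES, 10 mM MgCl2 and 100 µM acetosyringone. The amount of stock I need is the final volume times the desired OD600, divided by the measured OD600. If a stock reads 3.0, then 4 mL plus 8 mL of buffer gives me 12 mL at 1.0. I need three times as much TRV1, since it goes into every mixture.

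After resting the suspensions on the bench for about three hours, I will combine each TRV2 suspension with an equal volume of TRV1. Then I will infiltrate two leaves per plant from below, taking a fresh needleless syringe and clean gloves for each construct, and return the plants to the contained growth room.

I should start checking the upper leaves of the PDS group after about ten days. The empty-vector group, inoculated at the same density, will show how much yellowing comes from the procedure itself, which matters with a chloroplast target. At around three weeks I will photograph everything and sample matching upper leaves for RT-qPCR, because counting white plants cannot tell me how far the target transcript has dropped.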